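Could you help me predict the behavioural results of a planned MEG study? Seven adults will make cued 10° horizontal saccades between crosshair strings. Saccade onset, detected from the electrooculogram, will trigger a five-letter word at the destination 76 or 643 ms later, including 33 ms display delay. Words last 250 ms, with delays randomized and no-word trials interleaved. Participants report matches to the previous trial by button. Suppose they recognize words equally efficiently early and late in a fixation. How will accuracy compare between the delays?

If words are recognized equally efficiently early and late in a fixation, accuracy should be about the same at both delays. Each word lasts 250 ms at the same location, and randomization spreads fatigue, practice and memory demands across conditions.

That could fail if early words appeared while the eyes were still moving and lost a substantial part of their viewing time. However, a 10° saccade takes roughly 40–55 ms. The 76 ms delay already includes the display lag, so the word should arrive roughly 20–35 ms after landing, and any lag in detecting onset makes it later still. Even an unusually slow 80 ms saccade would overlap only 4 ms of the 250 ms presentation. Saccadic suppression fades within a few tens of milliseconds of landing, leaving ample time to read five letters.

The straightforward prediction holds: expect similar match accuracy at 76 and 643 ms, with small individual differences in either direction.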